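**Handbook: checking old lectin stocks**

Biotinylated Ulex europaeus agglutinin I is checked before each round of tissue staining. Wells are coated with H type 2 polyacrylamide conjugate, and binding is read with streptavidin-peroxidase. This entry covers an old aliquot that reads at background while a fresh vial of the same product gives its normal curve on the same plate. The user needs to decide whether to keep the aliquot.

1. Look at the fresh vial's curve first. A second carrier, a 4°C run and natural material are needed when an untested presentation might hide a ligand. Here the curve proves that this lectin binds this conjugate under these conditions, so one carrier is enough.
2. Repeat both titrations from new dilutions, subtracting glycan-free polyacrylamide wells, to exclude a pipetting mistake.
3. Discard the old aliquot if it stays flat. Both stocks met the same surface, so the fault lies with the aliquot.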